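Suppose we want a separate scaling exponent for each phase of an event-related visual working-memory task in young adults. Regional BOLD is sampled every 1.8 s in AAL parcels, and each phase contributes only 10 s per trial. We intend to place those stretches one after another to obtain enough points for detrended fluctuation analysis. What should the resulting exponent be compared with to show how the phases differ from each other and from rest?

A BOLD run arises from ongoing activity and trial-evoked responses, both smoothed by haemodynamics. Keeping 10 s per trial preserves neighbouring samples within each piece but makes neighbours of distant samples at every join.

DFA cumulatively sums the mean-centred series, removes a quadratic from windows of length s taken from both ends, and measures the root mean square residual, F(s). The exponent H is the slope of log F against log s. Windows span joins, so H depends on assembly as well as condition.

For any condition, write H(spliced) = H(intact) + d, where d is the shift on cutting and joining. In these experiments d is generally positive for task, for reasons that are unsettled, and slightly negative for shuffled rest. Together the shifts close most of the task-rest gap. A spliced-minus-intact contrast contains d, so it cannot be read as cognitive.

Therefore, join equally many pieces per phase in order, shuffle an equal length of 10 s rest pieces, and fit identical small scales. Report differences among these series, globally and regionally.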